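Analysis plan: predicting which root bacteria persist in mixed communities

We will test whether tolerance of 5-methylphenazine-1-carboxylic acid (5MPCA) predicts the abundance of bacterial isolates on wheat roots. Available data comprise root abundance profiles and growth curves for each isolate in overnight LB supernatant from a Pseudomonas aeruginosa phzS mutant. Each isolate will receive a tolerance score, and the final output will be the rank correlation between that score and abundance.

The scores are meaningful only if the isolates encountered 5MPCA. Although PhzS consumes this intermediate, disrupting its gene in Pseudomonas need not enrich the supernatant, so the existing curves may measure tolerance of unrelated products. Findings differ across laboratories, and we will therefore examine retained supernatant by positive-mode LC-MS at m/z 239.0815, within 10 ppm.

Unless substantial 5MPCA is present, we will collect new curves. The source will be E. coli K-12 constitutively expressing plasmid-borne phzA-G, phzM and phzS frameshifted at nucleotide 998. Cultures will shake overnight in LB at 30 °C, with selection maintained to preserve yield wherever isolates tolerate the antibiotic. We will centrifuge at 7,000 × g for five minutes, filter at 0.22 µm and verify production.

Immediately before testing, filtrates will receive 5 mM dithiothreitol to raise activity. Empty-vector, precursor-only and intact-pathway controls will receive matching additions, and dithiothreitol will also be titrated alone. Aerated twofold series will begin undiluted.

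Each score will be the growth curve area divided by that in empty-vector filtrate, at one common dilution. The correlation will describe tolerance of 5MPCA together with its red derivatives.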